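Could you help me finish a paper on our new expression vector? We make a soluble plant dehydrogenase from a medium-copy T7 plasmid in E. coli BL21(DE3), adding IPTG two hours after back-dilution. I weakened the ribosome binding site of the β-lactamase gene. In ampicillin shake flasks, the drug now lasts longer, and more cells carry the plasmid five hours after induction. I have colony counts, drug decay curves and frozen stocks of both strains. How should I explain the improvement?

Find out whether the improvement survives without ampicillin before you explain it. Your edit both slows drug destruction and lowers the cost of making the marker, and your flasks cannot separate those effects. Even with a weakened marker, ampicillin can stop being inhibitory within a few hours, leaving most of production unselected.

1. Grow both constructs with and without ampicillin, each with and without IPTG, and replicate all eight conditions. The uninduced flasks show whether production drives the loss.

2. Sample at induction, every few hours and overnight. Late samples alone can hide a difference because plasmid-free cells may overrun both cultures.

3. Calculate retention as colonies on selective agar divided by colonies on plain agar. Confirm that the selective plates kill the empty host but let each construct plate fully. Your weakened marker may need 20 µg/mL, since 100 µg/mL can kill carriers.

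4. At each time, subtract the original construct's retention from the new one's, separately with and without ampicillin. Similar gains mean longer selection is not the explanation. A gain that shrinks or vanishes without the drug supports a role for selection.

5. Measure how long ampicillin stays above the host's minimum inhibitory concentration, and compare that with your induction time. Extrapolating from a half-life can mislead in either direction.

If the gain persists, write that it is independent of selection and probably reflects a lower burden of making β-lactamase. Do not dismiss that burden because the dehydrogenase seems far more expensive. It remains an inference, however, and growth rate and yield may show no measurable improvement. Check the overnight counts too, since loss may only be delayed.

Until the control is done, present burden as your leading hypothesis and the slower drug decay as a separate finding.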